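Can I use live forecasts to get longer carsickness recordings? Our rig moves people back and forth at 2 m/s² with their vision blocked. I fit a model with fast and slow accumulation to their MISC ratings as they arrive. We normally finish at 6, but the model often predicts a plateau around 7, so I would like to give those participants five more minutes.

Please don't extend the runs. That model always settles towards a plateau, so it will predict one even for someone about to vomit. Real ratings can sit still and then shoot up, with retching or vomiting less than half a minute after the first 6.

You can check for acceleration by fitting MISC = a·t^b, where t is elapsed time. Forecasts are worst when b is above 1, though lower values are no assurance.

Even your present rule needs a decision. Keeping 6 means budgeting for roughly 6–25 cases of retching or vomiting per hundred one-time participants, with consent and cleanup based on 25. If you can't accept that, finish as soon as anyone reports 5 or more, or 4 to be more cautious. Get them to speak up without waiting for a prompt.

Those earlier cutoffs haven't been tested, and the rates are rough and depend on your setup. Try your rule in a pilot, leave recording on afterwards, and count cases both by participant and by run.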